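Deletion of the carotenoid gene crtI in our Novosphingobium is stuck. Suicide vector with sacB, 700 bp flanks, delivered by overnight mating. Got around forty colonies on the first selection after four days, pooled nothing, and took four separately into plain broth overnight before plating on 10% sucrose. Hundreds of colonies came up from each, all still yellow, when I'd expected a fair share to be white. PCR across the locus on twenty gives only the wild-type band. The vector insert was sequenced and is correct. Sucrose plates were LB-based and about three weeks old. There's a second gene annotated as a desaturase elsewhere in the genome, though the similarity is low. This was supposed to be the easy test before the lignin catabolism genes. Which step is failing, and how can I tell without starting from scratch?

Most likely the first selection failed and your four colonies were never integrants. Real ones should give some deletion bands, even if the second desaturase kept them yellow.

Restreak the originals and a dozen others on antibiotic, then PCR for sacB and each integration junction, with plasmid and parent controls. If all are negative, determine the parent's MIC and remate with stronger selection and a recipient-only plate.

Also patch fifty sucrose survivors onto antibiotic. Resistant survivors that retain the vector mean counterselection failed, so use fresh, salt-free or low-salt 10% sucrose agar and a demonstrably sucrose-sensitive integrant.

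If verified integrants give only antibiotic-sensitive wild types, suspect biased recombination or a growth cost. Use integrants from each flank, incubate in the dark and wait for small, late white colonies.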